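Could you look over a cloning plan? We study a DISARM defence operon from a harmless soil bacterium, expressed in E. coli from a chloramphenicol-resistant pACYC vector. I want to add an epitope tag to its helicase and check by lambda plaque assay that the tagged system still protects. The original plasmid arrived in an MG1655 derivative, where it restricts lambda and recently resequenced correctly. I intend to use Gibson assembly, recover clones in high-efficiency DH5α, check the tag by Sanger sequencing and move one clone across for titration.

Your plasmid expresses an entire defence system, and the only strain you know tolerates it is the MG1655 derivative. Put the assembly straight into that strain. A general cloning host can return only inactivated operons, probably because cells with working copies are at a disadvantage. A Sanger read across the tag would miss distant damage, and you would blame the tag for the lost protection.

1. Prepare competent cells from the plasmid-free MG1655 derivative. Accept the lower efficiency, since you need only a few correct colonies.
2. Add the tag in a small plasmid carrying just the helicase gene, and verify it. DH5α is reasonable here if that gene is harmless alone.
3. Amplify the tagged gene, then amplify the remainder of the operon plasmid as two overlapping pieces. Gel-purify and assemble all three. Set up an untagged assembly alongside.
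4. Transform both reactions directly into your prepared cells, let them recover, and plate on 25 µg/mL chloramphenicol.
5. Sequence the entire plasmid from several colonies of each, and freeze correct clones in that same strain.
6. Titre lambda on the tagged, untagged, empty-vector and helicase-deletion strains, with at least three biological replicates. Divide the empty-vector titre by each test titre to obtain fold protection.

If sequencing shows assorted inactivating changes in both builds, suspect the host and change it before picking more colonies. If only the tagged build is damaged, suspect an effect of the tag. If one identical error keeps appearing, inspect the template and primers.

The evidence for this precaution is limited and comes from BREX, so DH5α might tolerate your operon. You can find out by transforming some of the untagged assembly into it and comparing the fraction of intact, active clones between hosts. Your tagging experiment need not wait for that answer.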